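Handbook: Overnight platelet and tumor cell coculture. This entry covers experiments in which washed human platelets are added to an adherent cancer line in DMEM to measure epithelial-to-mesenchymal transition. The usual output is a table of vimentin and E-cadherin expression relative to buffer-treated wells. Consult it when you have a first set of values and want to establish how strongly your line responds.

These values arise when platelets settle onto tumor cells, activate and deliver signals such as TGF-β. On the way they cross calcium-rich medium, which probably sets some off too soon, so direct addition can understate the response.

1. Keep platelets at room temperature in PBS with 0.2% disodium citrate and 1% BSA, so that they start out resting.
2. Refresh the medium and, at the last moment, add EGTA to 0, 1, 1.5, 2, 2.5 or 3.5 mM. This is the decisive step. Around 2 mM binds most of DMEM's calcium, whereas going past 3 mM can all but eliminate induction.
3. Follow at once with platelets (2 × 10⁷/mL), buffer or TGF-β (20 ng/mL). The latter two reveal whether EGTA acts on the cells directly.
4. Wash and lyse after 18–20 hours, because five hours is too soon for vimentin.
5. Judge your line at the best-inducing dose that leaves both controls and attachment unaffected. The supporting evidence is slight, so confirm a gain over EGTA-free wells, and titrate again whenever you switch media.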